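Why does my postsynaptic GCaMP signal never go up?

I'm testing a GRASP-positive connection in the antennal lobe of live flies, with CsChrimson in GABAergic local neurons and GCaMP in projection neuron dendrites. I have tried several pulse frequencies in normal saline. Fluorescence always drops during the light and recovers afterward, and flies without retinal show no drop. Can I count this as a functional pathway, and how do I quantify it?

Your presynaptic cells release GABA, so a reproducible fall in calcium is the response you should expect. Its absence without retinal argues against an effect of the light alone.

People add picrotoxin and CGP54626 when a predicted target shows no response and background inhibition might be hiding excitation. Here you already have a signal, and those drugs block the very receptors likely to carry it. Using them to reveal the connection could erase it.

Stay in normal saline and use one fixed stimulation pattern. Take F0 as the mean between 10 s and 0.2 s before onset, and compute (F − F0)/F0. Integrate over the stimulus plus the following second, relative to the last prestimulus second, and keep the negative sign. Reduce the trials to one mean per animal, then compare 10-20 flies with a similar no-retinal group by Mann-Whitney test. Check that the dendrites remain in focus during the dip.

If the difference holds, report a functional inhibitory pathway. These recordings alone cannot show that it is direct.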